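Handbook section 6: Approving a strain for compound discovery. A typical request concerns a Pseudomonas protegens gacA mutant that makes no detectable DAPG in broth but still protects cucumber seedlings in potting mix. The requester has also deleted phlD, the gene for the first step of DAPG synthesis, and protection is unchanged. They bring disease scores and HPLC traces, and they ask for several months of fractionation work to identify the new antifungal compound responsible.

Hold the request until DAPG has been tested with a downstream deletion. PhlD makes phloroglucinol, and PhlABC converts it to DAPG. Losing GacA can shut off the first step while leaving enough conversion activity to use phloroglucinol from outside. Broth without that precursor cannot reveal this, so the "new" compound could be DAPG.

1. Map the pathway and mark stable intermediates that can enter cells. Phloroglucinol qualifies, so an informative block must come after it.
2. Delete phlA in frame in the gacA background. This step matters most. The background must be the one whose protection needs explaining, and an in-frame deletion avoids disrupting neighboring genes.
3. Compare the gacA, gacA phlD and gacA phlA strains on seedlings in the original mix, because a cleaner substrate might lack the precursor.
4. Grow all three with and without phloroglucinol, starting at 50 µg/mL in agar. Include solvent and phloroglucinol-only controls to confirm that the dose is not itself inhibitory. Measure both inhibition and DAPG by HPLC, since inhibition alone does not identify a compound.
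5. Read the tests together. If only phlA loss weakens protection, and feeding restores DAPG in the other two strains alone, external precursor is the likely explanation. If both deletions weaken protection in this comparison, internal synthesis is likely. If neither does, DAPG is probably dispensable in this mix.
6. Complement phlA and compare root colonization, to exclude an unrelated mutation or poor establishment.
7. Assay the mix for phloroglucinol and DAPG. Evidence for this route in soil is narrow and indirect, and the precursor's source is unknown. Any donor used in a cross-feeding test must be unable to make DAPG itself.

Approve fractionation if substantial protection survives the phlA deletion. Without that strain, record only that phlD is dispensable and that DAPG's role is unresolved.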